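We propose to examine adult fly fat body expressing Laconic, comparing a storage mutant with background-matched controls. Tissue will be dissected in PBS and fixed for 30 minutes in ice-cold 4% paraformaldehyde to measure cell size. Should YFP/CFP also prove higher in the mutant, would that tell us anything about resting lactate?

Reviewers will ask about genetic background, but your matched controls answer them.

My comment concerns reading a physiological signal from killed material. It is tempting to discard such readings, yet the little that detection requires often remains. Alkali ought to spoil DNA for methods needing paired strands, but some alkaline extracts sequence well, by an unknown route.

Your sensor could be another survivor, so calling the shift an artifact might throw away a real fall in lactate. In mushroom bodies, this fixation leaves genotype differences readable, possibly by preserving sensor conformation. Fat body needs its own validation.

Please bathe fresh tissue in 40 mM lactate or PBS alone, then fix it identically and unmix background fluorescence. Lactate should lower YFP/CFP. If it does, and dissection delays are equal, your higher ratio would support lower resting lactate in the mutant, without giving a concentration or requiring live imaging.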